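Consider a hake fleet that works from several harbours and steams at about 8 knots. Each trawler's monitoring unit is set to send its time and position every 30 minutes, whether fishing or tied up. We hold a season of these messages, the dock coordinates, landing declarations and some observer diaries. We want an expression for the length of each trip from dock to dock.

A polygon detects a call only if a message arrives from inside it. Units sometimes stop sending, so whole calls vanish and neighbouring trips merge. The call must then be deduced from the messages on either side.

Let those occur at times t1 and t2, at distances d1 and d2 from the dock. At transit speed v, a calling vessel spends d1/v steaming in, S alongside and d2/v steaming out. Therefore t2 − t1 = d1/v + S + d2/v, which gives S = (t2 − t1) − (d1 + d2)/v.

A clearly negative S excludes a call. A positive S could also represent fishing, so require an inbound approach, an outbound return and enough time to stop, and corroborate with landing declarations. Thresholds are local, so tune them per harbour against the diaries.

It follows that arrival = t1 + d1/v and the next departure = t2 − d2/v. For long approaches, substitute mean travel times from gap-free tracks, by harbour and direction. Each duration is an arrival minus the preceding departure. Cutting at the gap's midpoint would instead add S to total sea time.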